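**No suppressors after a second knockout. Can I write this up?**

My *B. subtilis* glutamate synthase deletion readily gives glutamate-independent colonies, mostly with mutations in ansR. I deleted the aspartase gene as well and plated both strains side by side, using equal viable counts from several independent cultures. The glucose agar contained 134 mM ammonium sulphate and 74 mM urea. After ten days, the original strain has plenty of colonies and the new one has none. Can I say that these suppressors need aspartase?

Yes, write it up as dependence on aspartase under the conditions you used.

The time to distrust a blank selection is when the medium offers only a standard amount of substrate. Those recipes suit the native pathway, and a makeshift route, such as aspartase working in reverse, can need several times more. Had you used ordinary minimal agar and found nothing with either strain, I would have told you to increase the ammonium before concluding anything.

Your agar already supplies 268 mM ammonium plus urea, and the strain that retains aspartase produces suppressors on it. The plates therefore support the very route you are asking about. Removing that route removed the colonies, which also fits your mutations in ansR, the gene for its repressor. You do not need another concentration series to make this claim.

Give the recipe, temperature, incubation time and viable cells plated for both strains, and report the double deletion as below your detection limit. Keep the wording specific to this selection, since it does not exclude rarer routes or ones that work on other media.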